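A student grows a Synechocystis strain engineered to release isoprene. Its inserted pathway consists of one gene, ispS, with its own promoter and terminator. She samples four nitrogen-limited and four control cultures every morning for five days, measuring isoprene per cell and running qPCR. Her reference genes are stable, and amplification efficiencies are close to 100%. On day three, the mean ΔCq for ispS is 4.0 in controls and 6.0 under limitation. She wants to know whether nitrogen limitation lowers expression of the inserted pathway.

**Question 1. When can one gene misrepresent a pathway's expression?**

It can when the pathway has several genes, because even members of one operon may respond differently to stress. Each then needs measuring.

**Question 2. Does that concern apply here?**

No. The insert contains only ispS, so she has already measured everything her question covers.

**Question 3. How should she analyze day three?**

She should use the ordinary calculation. Log2 fold change is 4.0 − 6.0 = −2, meaning one quarter of control expression. She reports this with a confidence interval from her replicate cultures.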